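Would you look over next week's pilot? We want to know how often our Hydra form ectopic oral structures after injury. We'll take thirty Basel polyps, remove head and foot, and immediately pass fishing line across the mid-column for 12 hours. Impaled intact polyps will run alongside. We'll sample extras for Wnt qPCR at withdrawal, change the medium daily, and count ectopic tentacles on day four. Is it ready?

The early sample made me pause, since an initial signal can flatter a process that later stalls. In Leishmania parasites, a restored gene can produce RNA in the insect host and, for reasons still unknown, no detectable protein.

To mislead you, the signal would have to stand in for heads under conditions that don't produce them. That happens with AEP, which induces Wnt genes like Basel and 105 but forms no ectopic heads. It can also happen with aboral wounds, unless the suppressive regenerating oral end is removed again.

You have Basel, both ends off and a transverse wound, which is just where the assay works, and you are counting the structures themselves. Run it as written, withdrawing the line at 12 hours and scoring on day four.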